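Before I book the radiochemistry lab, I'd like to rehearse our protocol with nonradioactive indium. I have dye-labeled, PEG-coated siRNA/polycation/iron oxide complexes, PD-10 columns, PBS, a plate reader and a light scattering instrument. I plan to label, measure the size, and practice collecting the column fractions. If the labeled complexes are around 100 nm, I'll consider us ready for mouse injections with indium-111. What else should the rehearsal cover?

A light scattering result describes the sample at the moment you take it, and yours would be taken too early. On the PEG-coated iron oxide platform for which this is known, complexes labeled with nonradioactive indium measure about 100 nm, then come off the PD-10 in PBS accompanied by micron-scale aggregates. Injecting those would risk trapping them in lung capillaries, and a radiochemical purity test would give no warning.

You may wonder why they form. Contact with the resin or weak charge repulsion in PBS could be responsible, but the labeled complexes might also aggregate with time or dilution regardless of the column. You need not settle this, since the same preparation applies in each case.

Rehearse all the way to the syringe.

1. Label and desalt using the volumes and timing planned for the radioactive run. Record which fractions you pool, as that affects the final concentration.

2. Set aside a little of the pool for sizing, and push the rest through a sterile 0.22 µm filter. PVDF works. Don't omit this out of concern for fragile complexes, because about 80% of the material comes through.

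3. Size both samples. Expect the large population to be gone from the filtrate, leaving one peak at roughly 80 nm.

4. Make a fluorescence calibration curve from the same particles and use it to determine the filtrate's concentration. Labeling, desalting and filtering together can put it some twenty times below your stock. The dye reports the carrier, so any siRNA lost separately would go unnoticed.

5. Work out the injection volume by multiplying your dose per kilogram by the mouse's mass and dividing by the concentration you measured.

6. Compare that volume with your permitted limit, and estimate the indium-111 activity it would contain.

When both volume and activity fit, book the lab, and write the filtration and filtrate assay into the radioactive run.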